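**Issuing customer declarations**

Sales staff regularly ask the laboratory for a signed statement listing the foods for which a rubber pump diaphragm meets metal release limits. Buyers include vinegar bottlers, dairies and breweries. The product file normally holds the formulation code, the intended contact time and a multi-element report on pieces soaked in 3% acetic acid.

1. With acid data alone, declare acidic, aqueous foods only, and mark dairy and alcohol untested. No margin justifies more, because 50% ethanol can extract much more nickel or lead from elastomers, occasionally upwards of a hundred times the lead.
2. Commission 50% ethanol tests on unused pieces under identical conditions, with blanks, so the results are comparable.
3. Enter each element's higher figure, since acid still often governs zinc and aluminium.
4. Add milk and beer only when every entry complies. Leave out oils and alcohol above 50%, which neither test covers.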